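Vessel monitoring tracks often lack an in-port record at a trip's start or end, even when vessels are normally required to transmit in port. With half-hourly reporting, this can affect about one trip in eight. Splitting tracks at port polygons leaves those trips without a clear boundary and, in practical experience, misses some port calls entirely. A missed call merges two trips and can more than double the apparent duration.

Transmission gaps are the likely main cause. Misplaced port zones and brief stops between scheduled records may also contribute.

For trip counts or durations, use the following approach. Fleet-wide, its durations generally agree with observer records, although it has not been compared with polygons alone.

1. Give each port and floating processor its own zone. Use a radius of 10 nautical miles where vessels approach only to call, and less near fishing grounds or passing traffic.
2. Infer hidden calls by combining distance from port, speed and time between records, tuning thresholds for each port.
3. Fill in missing end ports from landing receipts, checking their dates. If reaching that port requires an impossible speed (over 14 knots for 12-knot vessels), use the port nearest the last record before the gap.
4. Extend trips to the dock. Extrapolate linearly for small zones. For large zones, add the mean boundary-to-dock time from gap-free tracks, by port and direction.

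Before relying on polygons alone, test them against independently timed calls, such as observer records. Landing dates are too coarse. Compare reporting intervals at missed or mistimed calls with the rest. Where errors fall in long silences, add gap rules. Where records arrive on schedule, correct the zones or, for brief stops, obtain more frequent positions. Keep the polygons if nearly all calls are detected and durations agree within two scheduled intervals, allowing for travel to the dock.

The rate and method are established for North Pacific pollock vessels reporting half-hourly, so check locally elsewhere. Durations under about 12 hours appear biased, and gaps over four hours, brief stops and relocated processors can still hide calls.

Polygons suffice for mapping offshore fishing, or when reporting is regular throughout and every call leaves a record inside its zone. Keep a trip whole across a gap too short for a detour to any port or processor. Otherwise, look for hidden calls before counting or timing trips.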